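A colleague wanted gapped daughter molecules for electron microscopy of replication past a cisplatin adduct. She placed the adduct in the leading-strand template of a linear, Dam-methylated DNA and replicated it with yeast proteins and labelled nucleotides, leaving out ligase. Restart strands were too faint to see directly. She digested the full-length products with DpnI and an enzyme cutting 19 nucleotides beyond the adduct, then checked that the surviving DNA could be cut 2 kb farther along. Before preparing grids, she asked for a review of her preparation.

The preparation may contain many of the wrong daughters. Lagging-strand daughters can resist cleavage this close to a lesion, and they are duplex 2 kb away, so they pass both of her tests. Re-priming gaps can exceed 85 nucleotides, which leaves room to cut farther out. She should proceed as follows.

1. Rebuild the template with unique sites for three duplex-specific enzymes, about 20, 50 and 85 nucleotides beyond the adduct. This spacing matters most, since extra sites crowded beside the adduct would probe the same troublesome stretch.

2. Keep several kilobases downstream, so that daughters unwound without restart run ahead of full-length DNA.

3. Replicate with label, then cut near the origin to give the scattered leading-strand starts a common end. Electroelute full-length DNA from a native gel.

4. Treat three portions with DpnI. Add the closest enzyme to the first, the closest two to the second, and all three to the last.

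5. Resolve each portion under native and then denaturing conditions, and inspect the strands from the resistant full-length band. The stalled strand spans the distance from the origin-side cut to the adduct. The restart strand spans the distance from adduct to end, less the gap. The template should make these sizes clearly different. Pieces a few hundred nucleotides long are Okazaki fragments and betray lagging-strand daughters.

6. Prepare grids using the narrowest window that clears those pieces while sparing both long strands.

7. Verify that both long strands vanish with adduct-free DNA, and also without an essential origin-firing factor, because labelling unrelated to replication can give full-length signal.

Her images will omit gaps that end before the outermost site used, so they will underrepresent restart and favour long gaps. The suggested spacing has only qualitative support from one system, and her digest series must establish whether it suits this adduct.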